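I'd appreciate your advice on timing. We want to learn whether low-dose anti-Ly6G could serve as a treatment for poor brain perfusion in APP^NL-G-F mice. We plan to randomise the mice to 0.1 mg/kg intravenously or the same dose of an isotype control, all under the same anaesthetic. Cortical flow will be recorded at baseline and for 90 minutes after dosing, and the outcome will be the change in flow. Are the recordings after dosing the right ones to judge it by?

Your antibody is the treatment under test, so any change it makes to flow is the outcome you want. Measuring after injection is right.

The timing becomes a problem when anti-Ly6G is used simply to see neutrophils and the resulting flow is reported as untreated. In anaesthetised APP^NL-G-F mice, this dose raises cerebral flow, with no detected rise in wild-types, so a comparison of labelled genotypes can understate the deficit. You are asking a different question, namely what dosing does to model mice.

Keep the random allocation, match injection volumes and recording times, and analyse the traces without knowing the groups. For each mouse, subtract baseline flow from flow at a time chosen in advance. The mean change with anti-Ly6G minus the mean change with isotype is your treatment effect, which you should report with a confidence interval.

Results differ between labs, so let that comparison check whether the rise occurs in your animals. Your isotype arm accounts for drift and for the general effects of receiving an antibody. Run the experiment as you have designed it.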